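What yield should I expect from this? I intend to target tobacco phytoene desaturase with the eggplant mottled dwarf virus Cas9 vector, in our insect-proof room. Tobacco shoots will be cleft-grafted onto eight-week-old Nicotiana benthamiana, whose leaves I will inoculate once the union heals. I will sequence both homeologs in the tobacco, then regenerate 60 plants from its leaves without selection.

Two stages separate the inoculum from your product: passage into a recipient, and regrowth from a few of its cells. Being downstream in the flow does not ensure that a recipient is thoroughly reached. Nor need the cells that regrow represent those that were reached, if the treatment burdens them. Losses at successive stages multiply.

Your tobacco sits where phloem transport ought to favour it, yet in this system that is the poorer position. With a reasonable guide, expect leaf editing somewhere near 15%. Edited regenerants tend to run at about half the leaf value, apparently because infected cells make shoots less readily. Extending that rule to your leaves suggests only four or five edited plants among 60, and possibly no complete knockout. You might wrongly decide that the vector hardly works.

Turn the graft over. Tobacco rootstocks give roughly three times the editing, probably because infection is more extensive, although the evidence is slim and guides vary. Leave several leaves and buds on the decapitated tobacco, insert an N. benthamiana scion, and heal for seven days before inoculating two scion leaves. Harvest young, symptomatic tobacco leaves about a week after infection becomes systemic in them. If they read near 50%, expect about 15 edited plants from your 60, and genotype the green ones as well as the white.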